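Patch recording is meant to reveal how a neuron normally fires. In culture, however, the pipette's approach mechanically stimulates the cell and some neighbours. Those neighbours stay unusually excitable for minutes, although their input resistance looks unchanged.

Bacterial gene delivery is meant to reveal how a cotton promoter normally works. The infection also activates wound genes, so apparent promoter activity may partly reflect injury. Both techniques stimulate what they are supposed to observe.

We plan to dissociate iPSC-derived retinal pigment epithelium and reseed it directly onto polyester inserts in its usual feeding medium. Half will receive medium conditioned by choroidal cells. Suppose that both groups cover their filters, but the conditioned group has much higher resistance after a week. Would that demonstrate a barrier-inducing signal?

Again, cells are disturbed and then asked to show their ordinary behaviour, which their reaction may obscure.

| Case | Disturbance | Misleading reading |
|---|---|---|
| Neuron | Pipette | High firing |
| Cotton | Infection | High wound activity |
| Retinal sheet | Reseeding | Possibly low control resistance |

The medium might therefore only speed recovery. This needs testing in retinal cells, but it happens in iPSC-derived brain endothelium. There, even fresh cells need 10 µM Y-27632 for their first 24 hours. Otherwise resistance can halve, and pericytes or their medium seem to induce a barrier by restoring it.

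Reseed the retinal cells with and without that treatment, then test conditioned medium on both. Claim enhancement only if it also lifts a high, stable, inhibitor-treated control.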